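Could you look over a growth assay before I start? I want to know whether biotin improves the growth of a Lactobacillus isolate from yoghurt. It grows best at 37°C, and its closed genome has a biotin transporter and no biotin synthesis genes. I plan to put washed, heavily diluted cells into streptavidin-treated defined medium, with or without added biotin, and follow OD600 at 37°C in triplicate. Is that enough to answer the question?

Yes, go ahead at 37°C. Temperature would be a concern if your isolate made its own biotin, because a supplement can then do nothing at the growth optimum yet speed growth in cooler conditions. Reports of that effect are mixed, so it needs checking in each such strain. Your isolate has no synthesis genes, however, and needs biotin at its optimum too. Compare the curves as planned, and confirm that the unsupplemented cultures stall. For those that grow, calculate doubling time as ln2 divided by the exponential-phase slope of ln(blank-corrected OD) against time.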